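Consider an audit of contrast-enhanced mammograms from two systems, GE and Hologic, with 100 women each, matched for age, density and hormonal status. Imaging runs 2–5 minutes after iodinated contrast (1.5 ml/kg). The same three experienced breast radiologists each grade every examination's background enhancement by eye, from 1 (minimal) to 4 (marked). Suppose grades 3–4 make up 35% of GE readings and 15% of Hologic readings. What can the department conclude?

Visual grading is subjective, and radiologists can disagree at the boundary between mild and moderate enhancement. Here, however, the same three readers grade every examination, so a generous or strict reader contributes equally to both groups. To manufacture a 20-point gap, readers would have to shift about one examination in five across that boundary on one system alone, despite equivalent visible enhancement. Ordinary disagreement is unlikely to do that. If one system's images consistently look more enhanced to them, that is the effect the audit is measuring.

Different women were imaged on each system, so patient mix also deserves consideration. Age, density and hormonal status are matched, however, and contrast dosing and the imaging window are shared. A remaining factor that raised the probability of a high grade by 30 percentage points would need to differ in prevalence by nearly 70 points to explain the whole gap. Nothing suggests such an imbalance. Counting 100 women per group, since the three readings of each are not independent, gives a rough 95% interval of 8 to 32 points for the difference, so chance selection is also an unlikely explanation.

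A system effect is physically plausible, because manufacturers differ in X-ray spectra, filtration, detectors and the processing that recombines low- and high-energy images. All of these influence how conspicuous a given amount of iodine appears.

The department can reasonably conclude that, under its protocol, background enhancement is graded moderate or marked more often on its GE system than on its Hologic system, by about 20 percentage points. Reader subjectivity is unlikely to account for this. The finding concerns displayed enhancement and does not establish which system is diagnostically better. The system used should be taken into account when comparing grades between women or across successive examinations.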